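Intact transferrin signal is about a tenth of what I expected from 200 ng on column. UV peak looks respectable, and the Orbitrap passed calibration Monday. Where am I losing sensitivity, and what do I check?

With a respectable UV peak, the protein is getting through the column, so the loss is probably in ionisation or detection. My first suspect is TFA if you're using it, followed by settings meant for peptides. Calibration uses small ions and says little about performance at 80 kDa.

To narrow it down quickly, infuse desalted transferrin at about 0.1 mg/mL in 50% acetonitrile with 0.1% formic acid. A strong signal points to the mobile phase or plumbing, while a weak one points to the settings or source. Then work through these:

1. Check the acid. TFA can easily cost you tenfold, even when it's left over from someone else's method. Flush and use 0.1% formic acid, or 0.05 to 0.1% difluoroacetic acid if peak shape suffers.
2. Widen the scan to about m/z 1000 to 4000. Unreduced transferrin has many disulfides and charges modestly, so much of its envelope can lie above 2000.
3. Drop the resolution to around 15,000 to 17,500 and use 5 to 10 microscans, because large protein signals decay during long transients. Turn on intact protein mode or reduce the trapping gas pressure if your model allows it.
4. Improve desolvation if the raw peaks are broad or tail to higher mass. Try a capillary temperature of 300 to 325 °C and step in-source CID from 20 to 80 eV, backing off if you see sialic acid losses of 291 Da. On an Exactive-type instrument, TFA adducts (+114) can survive this and keep splitting the signal, so try stripping them in the collision cell with All Ion Fragmentation at its lowest energy. The benefit is less certain for a protein this large, so compare signal and sialic acid loss with it on and off. For sodium adducts, use fresh solvents and desalt longer.
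5. Follow the flow after the UV cell. Look for a leak, a mistimed divert valve or unstable spray, and clean the ion transfer tube if it's dirty.

If it's still weak, run a familiar protein such as myoglobin. Poor signal there too means the instrument needs attention. If that looks normal, try 1 µg of transferrin, since its signal is spread over many charge states and several glycoforms, and expectations based on smaller proteins will be too high.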